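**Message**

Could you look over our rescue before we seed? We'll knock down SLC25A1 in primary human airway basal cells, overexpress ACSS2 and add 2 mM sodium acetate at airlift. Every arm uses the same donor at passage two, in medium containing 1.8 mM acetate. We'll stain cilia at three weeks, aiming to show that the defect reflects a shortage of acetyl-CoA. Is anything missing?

**Reply**

Loss of differentiation with passage won't bias the comparison, since all your cells are young and matched.

My concern is that you remove one producer and ask another to cover for it. Two enzymes making the same compound may supply different consumers, so abundance needn't bring recovery.

You are asking ACSS2 to cover for citrate and ACLY. When cilia fail to return, you may reject a sound hypothesis.

Expect, in fact, fewer cilia than with knockdown alone, even though ACSS2 raises total acetyl-CoA. The pools are probably distinct, though overexpression may also hurt. Make citrate your rescue: express SLC13A5, which these cells nearly lack, test with and without citrate, and check that it rises inside the cells. The combination rescues partially.

Keep ACSS2 only as a separate test of source, varying enzyme and acetate independently in control and knockdown cells. Use low-acetate medium for that, because at 1.8 mM another 2 mM is unlikely to raise acetyl-CoA further.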